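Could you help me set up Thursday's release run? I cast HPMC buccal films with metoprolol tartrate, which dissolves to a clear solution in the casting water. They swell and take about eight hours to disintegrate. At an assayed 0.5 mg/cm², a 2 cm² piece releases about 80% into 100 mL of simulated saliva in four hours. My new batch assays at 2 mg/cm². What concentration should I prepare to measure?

Plan on roughly the same percentage. Higher loading can lower the mass released when amorphous nanoparticles of a poorly soluble drug supersaturate a lingering gel and presumably precipitate there. Your metoprolol tartrate is very soluble in water, so that cause is absent and ordinary scaling is appropriate.

Multiply payload by area and fraction released, then divide by volume: 2 × 2 × 0.8 ÷ 100 gives 0.032 mg/mL, or 32 µg/mL. Prepare standards from about 2 to 50 µg/mL, which covers complete release, and keep your usual sampling times.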